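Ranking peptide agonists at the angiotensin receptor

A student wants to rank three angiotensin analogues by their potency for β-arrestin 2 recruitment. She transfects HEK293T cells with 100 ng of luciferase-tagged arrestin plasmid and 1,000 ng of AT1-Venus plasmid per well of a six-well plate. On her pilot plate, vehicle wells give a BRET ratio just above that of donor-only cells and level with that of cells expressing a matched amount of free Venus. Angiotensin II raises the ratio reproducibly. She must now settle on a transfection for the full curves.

She should keep the transfection she has. An excess of acceptor-tagged receptor is the usual choice because it gives each donor-tagged arrestin a good chance of finding a partner after stimulation.

That excess causes trouble when a receptor is active enough without ligand to recruit arrestin beforehand, as P2Y1 can be. The baseline is then high, an inverse agonist lowers it, and agonist adds little. The remedy in that case is to dilute receptor DNA over about three orders of magnitude at fixed arrestin. Here, however, the vehicle ratio matches the free Venus control, which reports only chance encounters between donor and acceptor. There is no appreciable prior recruitment to relieve.

For each analogue, prepare a dilution series that reaches saturation, and include vehicle and angiotensin II on every plate. Read all wells after the same incubation. Divide acceptor emission by donor emission, then subtract the vehicle ratio to obtain ΔBRET. Fit a sigmoid against log concentration, repeat with independent transfections, and rank the analogues by EC50, the lowest being the most potent.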